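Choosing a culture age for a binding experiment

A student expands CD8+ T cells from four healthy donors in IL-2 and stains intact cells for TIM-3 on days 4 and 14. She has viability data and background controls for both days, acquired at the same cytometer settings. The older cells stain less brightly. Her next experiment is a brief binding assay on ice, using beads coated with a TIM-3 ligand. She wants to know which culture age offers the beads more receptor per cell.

The ligand is attached to beads and meets the cells in the cold, so it can reach only receptors already on the plasma membrane. Staining intact cells measures that same pool, and the student can take her result at face value.

More care would be needed if she were asking how much TIM-3 the cells contain. Effectors grown for about two weeks in IL-2 can keep much of the protein internally, so their surface may dim even as their content grows. A claim about overall expression therefore requires surface and total measurements together. Internal receptor, however, cannot touch a bead, and chilling largely halts its traffic to the membrane.

She should proceed in the ordinary way. She gates on live, single CD8+ cells, subtracts each day's background from the median TIM-3 intensity, and divides the day 14 value by the day 4 value for each donor. Ratios consistently below one favor day 4 for the bead assay. Her report should call the measured quantity surface TIM-3.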